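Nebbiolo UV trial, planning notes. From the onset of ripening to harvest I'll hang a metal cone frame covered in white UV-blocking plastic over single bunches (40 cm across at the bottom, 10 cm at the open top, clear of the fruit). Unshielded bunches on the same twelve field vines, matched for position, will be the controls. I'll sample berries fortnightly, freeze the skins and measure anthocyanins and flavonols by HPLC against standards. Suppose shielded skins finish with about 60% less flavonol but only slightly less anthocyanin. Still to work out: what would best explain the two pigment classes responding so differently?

Let's follow the carbon from phenylalanine to the HPLC peak. Both pigment classes share a pathway as far as the dihydroflavonols. There, flavonol synthase draws off one branch, while the other continues through dihydroflavonol reductase and UFGT to anthocyanins. Flavonol synthase depends strongly on UV signalling through UVR8, HY5 and MYBF1. The anthocyanin branch is driven mainly by ripening, through sugar, abscisic acid and MYBA, with a smaller boost from UV. Our leaves remain exposed, so sugar keeps arriving.

Once made, could the pigments be lost because the cone traps heat? We have white plastic, clear of the fruit and open at both ends, so air can rise through it and any warming should be modest. More tellingly, excess heat suppresses and degrades anthocyanins more readily than flavonols. Heating severe enough to remove 60% of the flavonols should cause a large anthocyanin loss, which we don't see. A temperature logger would document this, but heat is a poor explanation for the pattern. White plastic also removes some visible light, which may contribute, so our treatment is strictly UV exclusion with some shading.

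Next, the pigments go through peeling, freezing and extraction. We might leave some in the skin residue or hydrolyse a few glycosides, but both treatments get the same handling. Nothing there should selectively lose more than half the flavonols from shielded samples, and HPLC measures the two classes separately.

The best explanation is therefore different regulation of the two branches. Flavonols are UV-induced sunscreens whose synthesis falls sharply under the shield, while anthocyanin production largely continues with ripening. Much of the remaining 40% may have been made before we fitted the cones. Our fortnightly samples should show flavonols climbing in exposed skins and levelling off in shielded ones, while anthocyanins rise nearly in parallel.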